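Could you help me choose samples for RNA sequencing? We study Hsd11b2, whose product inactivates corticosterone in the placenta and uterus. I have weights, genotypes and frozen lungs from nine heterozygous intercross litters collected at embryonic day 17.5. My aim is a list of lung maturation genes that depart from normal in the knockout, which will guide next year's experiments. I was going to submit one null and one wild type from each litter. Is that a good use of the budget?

Pairing littermates is standard, but it removes any change the whole litter shares. Your gene controls hormone exposure, so the wild-type lungs may also mature abnormally, leaving affected genes off your list.

Before sequencing, run fresh intercrosses alongside wild-type × wild-type matings from the same colony, matching age and parity. Sequence nulls, their wild-type littermates and offspring of wild-type parents as separate groups. Compare genotypes within litters, then compare the two wild-type groups with dams as replicates. Adding those log fold changes gives the departure from normal. The concern comes from Dio3, and the second comparison tests it in your line.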